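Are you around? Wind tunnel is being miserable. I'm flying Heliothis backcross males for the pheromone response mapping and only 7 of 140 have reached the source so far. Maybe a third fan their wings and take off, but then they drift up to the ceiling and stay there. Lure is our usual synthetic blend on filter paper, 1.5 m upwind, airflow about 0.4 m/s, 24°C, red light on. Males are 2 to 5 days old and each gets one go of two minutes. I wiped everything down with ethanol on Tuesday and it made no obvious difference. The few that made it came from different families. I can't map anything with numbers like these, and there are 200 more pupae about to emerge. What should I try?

I'd first suspect that they're losing the plume, since they activate and take off. Put smoke at the lure position with the release cage in place. It should pass through the cage as a level ribbon. If it misses, adjust the heights, and if it rises or breaks up, look for lamp heat, leaks or clogged screens. Air the tunnel afterwards.

If the plume is fine, try the lighting. Even red light can draw them upward when bright, so dim and diffuse it to below about 1 lux, and put contrasting dots on the floor for them to steer by. Next, make a fresh lure from checked stock and compare your usual dose with a tenth of it, since a wrong ratio or excess dose stops upwind flight. Fly males about four to six hours into the dark period, after an hour acclimating.

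Test each change on 15 to 20 pure males of the species the blend matches, and resume once over half reach the source. If they do while backcross males still fail, you may be seeing the phenotype, so offer the other parent's blend too, and score takeoff, upwind flight and contact separately.

Meanwhile, hold some pupae at 18 to 20°C on the same light cycle to buy time, and freeze every tested male for genotyping.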